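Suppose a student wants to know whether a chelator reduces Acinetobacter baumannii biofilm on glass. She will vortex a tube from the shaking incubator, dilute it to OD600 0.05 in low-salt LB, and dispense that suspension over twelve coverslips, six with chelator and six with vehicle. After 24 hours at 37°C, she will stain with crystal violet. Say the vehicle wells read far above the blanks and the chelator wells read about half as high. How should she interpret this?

Question 1. When can the history of an inoculum mislead in this assay?

Answer. It misleads when one group comes from a still culture and another from a shaken one. Still starters yield much more biofilm, even after densities are equalized.

Question 2. Could that account for her result?

Answer. No. One mixed suspension supplied all twelve coverslips, and her control signal is ample.

Question 3. What should she conclude?

Answer. The chelator lowered stained biomass under her conditions. She should subtract the blanks and report the reduction relative to vehicle.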